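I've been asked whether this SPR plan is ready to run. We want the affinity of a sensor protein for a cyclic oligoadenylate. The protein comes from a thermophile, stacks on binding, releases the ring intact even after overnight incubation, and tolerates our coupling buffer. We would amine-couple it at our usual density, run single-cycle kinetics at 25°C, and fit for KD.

The fit will attribute the whole falling signal to dissociation, and any second contributor would inflate that rate. Gut microbiologists meet this when acids carried in with digested food get counted as bacterial output.

A protein that stacks on a cyclic ligand does remind me of ring nucleases. Packed on a chip, those can appear to bind far too weakly, probably because neighbours assemble, cut the ring and shed the pieces. But that requires cutting, and ours gives its ligand back whole. With no fragments to leave, the decay has no catalytic share.

I don't need a non-cleavable analogue or a search for turnover across densities. I'll approve the plan, with our ordinary reference subtraction and inspection of the fit.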